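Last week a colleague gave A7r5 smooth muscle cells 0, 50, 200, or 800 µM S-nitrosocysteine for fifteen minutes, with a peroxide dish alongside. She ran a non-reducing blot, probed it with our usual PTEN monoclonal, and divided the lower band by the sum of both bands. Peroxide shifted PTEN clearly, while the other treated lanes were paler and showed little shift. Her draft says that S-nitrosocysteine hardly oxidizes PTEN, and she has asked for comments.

The pale lanes may be showing the very oxidation that the draft dismisses. Her calculation requires the antibody to see reduced and oxidized PTEN equally well. After S-nitrosocysteine, oxidized PTEN can become nearly invisible to a monoclonal, so whatever remains visible looks mostly reduced. The peroxide dish shows only that the peroxide product is detectable.

The essential correction is to stop dividing by summed PTEN. She should measure the reduced band against total protein and find out whether the missing signal can be recovered.

To do so, she should take every lysate, including the zero dose, remove any leftover alkylating agent, and split it three ways. The portions receive vehicle, 20 mM ascorbate, or 20 mM DTT and sit at 25°C in darkness for 30 minutes. After quenching in non-reducing sample buffer with 100 mM maleimide, they go side by side on the same gel. Reduced-band intensity divided by the lane's total-protein stain gives R for vehicle and T for DTT.

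Her new figure should show percent loss of reduced PTEN, 100 × (1 − R_dose/R_untreated). If DTT restores the signal fully, she can add 100 × (1 − R/T), which estimates reversible oxidation including the basal amount.

If summed PTEN drops with dose while T stays flat, oxidized protein was escaping detection. If T drops too, she must consider detached cells, degradation, irreversible oxidation, or inadequate reduction. A band that returns only with DTT supports a disulfide, as long as her ascorbate works on a known S-nitrosothiol. A band that also returns with ascorbate suggests S-nitrosation. She cannot assume the latter from the reagent, because S-nitrosothiols readily react with thiols to give disulfides.

The revision should present epitope masking as a probable explanation resting on limited evidence. These blots will neither identify the cysteines involved nor give absolute occupancy.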